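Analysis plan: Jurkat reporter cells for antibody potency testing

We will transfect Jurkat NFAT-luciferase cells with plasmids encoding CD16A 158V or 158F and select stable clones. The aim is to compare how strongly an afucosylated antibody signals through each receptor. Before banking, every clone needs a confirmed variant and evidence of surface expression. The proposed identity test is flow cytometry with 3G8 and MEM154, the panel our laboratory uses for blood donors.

Each clone's variant will be assigned by sequencing, with 3G8 used to establish surface expression. MEM154 can distinguish genotypes on fresh primary NK cells, but that does not validate it for a cell line. Plasmid-transfected NK-92 cells expressing V stain weakly with it and are poorly resolved from F, most likely because receptor numbers are low. Whether it can type Jurkat transfectants remains an open question, so a dim clone will not be assumed to carry F.

1. We will extract RNA from each clone, treat it with DNase, make cDNA, and sequence across residue 158, which is 176 when the leader peptide is counted. Any clone that might contain both constructs will undergo deep cDNA sequencing, since the variants can be expressed unequally.

2. A run will be accepted only if known V and F samples return the expected bases and both the no-template and no-reverse-transcriptase controls are clean.

3. We will stain viable cells with 3G8 and an isotype control, because a transcript does not prove that protein reaches the surface. This antibody detects both variants. Although it binds V more strongly, its intensity will not be used to infer identity.

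4. To assess a flow test for later batches, we will stain sequence-verified V and F Jurkat clones with titrated MEM154, 3G8 and isotype controls on separate days. We will compare them at similar 3G8 signal. Neither this matching nor a MEM154-to-3G8 ratio has been shown to permit typing, so the controls must demonstrate separation themselves.

5. If they separate reproducibly, MEM154 will be allowed for single-variant Jurkat clones at that expression level. If they overlap, are unavailable, or the test clone could carry both variants, weak staining will be recorded as uninformative.

Only clones with an unambiguous sequence and clear 3G8 staining will be banked for potency testing.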